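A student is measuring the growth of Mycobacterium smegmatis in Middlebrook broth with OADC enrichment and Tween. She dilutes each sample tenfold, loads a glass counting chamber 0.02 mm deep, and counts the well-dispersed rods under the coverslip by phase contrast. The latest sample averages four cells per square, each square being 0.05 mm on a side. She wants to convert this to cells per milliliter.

The expected count equals the concentration in the chamber, multiplied by the volume examined and by the fraction of cells that remain after preparation.

That fraction can be small when broth is dried on a slide, heat-fixed and acid-fast stained. Heated albumin holds mycobacteria poorly, so many leave in the rinses. Such smears need UV-C after heating, for about 10 minutes in a crosslinker or at least 4 hours under a cabinet's germicidal lamp, to make the medium's albumin an effective adhesive.

Here, however, the cells are counted in liquid under a coverslip. Nothing is rinsed or poured away, so the fraction is one and the ordinary chamber calculation applies.

The volume above a square is 0.05 × 0.05 × 0.02 mm, or 5 × 10⁻⁸ mL. Dividing four cells by that volume gives 8 × 10⁷ cells per mL. Correcting for the tenfold dilution gives 8 × 10⁸ cells per mL of culture. She should average replicate chamber fillings as usual and report a total count, which includes living and dead cells.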